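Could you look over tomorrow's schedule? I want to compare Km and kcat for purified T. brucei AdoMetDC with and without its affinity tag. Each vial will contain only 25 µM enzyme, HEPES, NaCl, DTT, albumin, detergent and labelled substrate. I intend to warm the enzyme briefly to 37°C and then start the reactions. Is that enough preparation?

A rushed assay can understate how much putrescine stimulates this enzyme, because full activity with putrescine reportedly comes after 2 h of preincubation at 37°C. Your vials contain no putrescine, though, so there is no stimulation to miss. The same incubation is reported to leave basal activity where it was, and basal activity is all you are comparing.

Give both preparations the same brief warm-up, start with substrate concentrations spanning Km, and fit the blank-corrected initial rates to the Michaelis–Menten equation. Keep tomorrow's schedule as it is.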